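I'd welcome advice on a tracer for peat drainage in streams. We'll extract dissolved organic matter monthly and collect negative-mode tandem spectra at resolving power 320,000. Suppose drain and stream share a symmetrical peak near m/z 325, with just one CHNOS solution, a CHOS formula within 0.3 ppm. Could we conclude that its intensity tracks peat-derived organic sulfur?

Your tracer would be identified by mass alone, among thousands of compounds. Whatever a measurement fails to separate gets counted once. Microbiologists meet this when an opened circular plasmid lands on a linear plasmid's gel band, and two are recorded as one.

Compositions within about 1 mDa would share your peak, so you might credit peat sulfur with signal from something unrelated.

You couldn't conclude that yet. CHOS peaks in particular can contain unresolved phosphorus, chlorine or fluorine compounds, however good their shape. At both sites, match measured precursor–product differences, initially within ±0.2 mDa, against losses including those elements. Do this before subformula filtering. If conflicting losses repeatedly outnumber decoys, reassign with those elements and check at higher resolution before adopting the tracer.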